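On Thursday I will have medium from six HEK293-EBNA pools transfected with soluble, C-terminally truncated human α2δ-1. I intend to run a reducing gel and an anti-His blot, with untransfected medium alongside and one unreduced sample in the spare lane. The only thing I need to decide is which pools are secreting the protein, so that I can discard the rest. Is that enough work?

I remember that this construct runs about 20 kDa lower once reduced, although it is mostly uncleaved and the shift has no known cause. That becomes a trap when someone uses it to claim processing into α2 and δ. Such a claim requires showing that reduction removes the C-terminus and the matching mass.

My question is only whether the protein is present, and either form counts. An ordinary gel and blot answer that. I'll run them as planned and keep the pools with a clear, specific band.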